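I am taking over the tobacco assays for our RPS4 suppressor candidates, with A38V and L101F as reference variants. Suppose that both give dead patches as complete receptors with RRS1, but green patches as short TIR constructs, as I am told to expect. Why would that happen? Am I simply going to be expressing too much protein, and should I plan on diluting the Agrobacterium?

The split is real: both changes silence the isolated domain yet leave the full-length pair lethal to tobacco, without appreciably changing accumulation. Its cause is unresolved. Transient expression may conceal a defect, or the lone domain may signal differently from the complex. I can't assume that excess protein is responsible or that dilution would help.

I can proceed without the explanation. I will test each TIR candidate in residues 1–250 alone and in the complete pair, and keep fragment-only failures with normal protein levels for genetic testing.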